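Imaging fluorescent cargo is meant to show whether yeast can transport proteins into peroxisomes. I read that it can pass a faulty mutant, because the cell holds a large reserve of the carrier protein. Cut the carrier about tenfold and normal cells cope, while the mutant fails.

A settling assay for Campylobacter flagella has a comparable blind spot. Partly impaired bacteria can clump like their parent, especially when read late. Detergent reveals the defect, possibly by reducing stickiness. Both assays can apparently be satisfied well below full capacity.

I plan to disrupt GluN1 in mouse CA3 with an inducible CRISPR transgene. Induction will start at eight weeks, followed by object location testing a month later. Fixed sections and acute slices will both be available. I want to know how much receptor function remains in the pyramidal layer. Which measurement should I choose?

Editing happens separately in each cell, so untouched neurons would be my reserve. They might carry the task and darken a stained layer, just as spare carrier maintains delivery. I would then underestimate the knockout. A tougher task might expose a deficit, but couldn't count affected cells.

With Cre, slight loss of chromogenic signal and normal behaviour can hide missing NMDA currents in roughly half the neurons. Whether CRISPR does likewise needs checking. I'll record single cells from several edited and control mice at testing age, in magnesium-free solution. After confirming spontaneous events, I'll add 20 µM NBQX and verify any remaining slow currents with 50 µM D-AP5. My result will be the fraction of cells without those currents, with a confidence interval.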